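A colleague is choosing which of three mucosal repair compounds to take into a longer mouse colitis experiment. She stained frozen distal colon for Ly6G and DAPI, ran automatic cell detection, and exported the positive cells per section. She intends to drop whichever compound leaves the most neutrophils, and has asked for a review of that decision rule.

This rule could discard your best compound. Distal colonocytes express Ly6G strongly even without inflammation, unlike proximal epithelium, so preserving the lining can look like increased infiltration. Neither stricter thresholds nor baseline subtraction will fix this, because the expression is real and epithelial survival varies. Before ranking anything, stain spare sections for neutrophil elastase, E-cadherin and DAPI. Classify the epithelium first, then count only elastase-positive, E-cadherin-negative cells per millimetre of muscularis mucosae. Confirm that healthy distal colon scores near zero, and compare the compounds on the new counts.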